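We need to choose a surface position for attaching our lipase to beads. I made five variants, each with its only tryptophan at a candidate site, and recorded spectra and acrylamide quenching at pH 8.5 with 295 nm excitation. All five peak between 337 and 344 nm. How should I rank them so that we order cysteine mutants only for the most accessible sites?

Your ranking depends on whether the light comes from those five sites, so make a sixth variant with no tryptophan. Some protein tyrosines are ionized at pH 8.5, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. A dim, buried tryptophan over that background could look like your best surface site. Quenching cannot settle this, because its initial slope averages the emitters by intensity.

Scan the sixth variant at the same concentration, pH and settings. If it is essentially dark, favour sites with redder peaks and larger quenching constants after dividing by lifetime.

If it emits, compare its pH titration at 295 nm absorbance with that of free tyrosine, and exclude contamination and unfolding. Then express the candidates with 7-azatryptophan in a tryptophan auxotroph, excite at 310 nm and detect near 380 nm. Check that activity and kinetics survive and that unlabelled lipase gives no band. Shortlist sites with anisotropy correlation times near 1 ns. Such mobility only suggests exposure, so confirm your choice with a small coupling reaction.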